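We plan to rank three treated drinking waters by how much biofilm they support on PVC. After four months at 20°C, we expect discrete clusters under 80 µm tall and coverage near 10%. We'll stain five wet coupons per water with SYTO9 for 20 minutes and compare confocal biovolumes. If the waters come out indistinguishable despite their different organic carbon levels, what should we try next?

Before adding replicates, notice that your signal depends on something soaking into dense lumps. Such methods tend to capture small objects fully and large ones partly, which squeezes real differences together. People blotting for curli, a bacterial fibre, face a related difficulty: the acid treatment that breaks it up in cultures can fail in intestinal tissue, where debris possibly protects it.

For you, the incoming agent is SYTO9, and the protection probably comes from each cluster's outer layers. Your most nourishing water could lose the most signal and be ranked alongside the cleanest. More coupons would simply repeat that bias.

Low coverage and height do not prevent this. Such clusters can stain only superficially, leaving biovolume unchanged across a four- to tenfold range of cell numbers. So first reopen the stacks and look through the largest clusters in XZ and YZ. Then compare with cells and ATP from the same coupons, which means arranging now to split them at harvest. Sonicate the spare pieces for three minutes, scrape and rinse. Count cells, and subtract ATP in a 0.1 µm filtrate from total ATP. If clusters are hollow, rank the waters on these values per area.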